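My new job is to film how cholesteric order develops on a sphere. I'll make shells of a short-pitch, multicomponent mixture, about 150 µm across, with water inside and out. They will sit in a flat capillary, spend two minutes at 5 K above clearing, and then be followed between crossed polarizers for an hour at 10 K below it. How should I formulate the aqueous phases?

Whatever protects these interfaces has to keep working while the liquid beneath goes from disordered to ordered. A stabilizer with some affinity for that liquid could mingle with it while it's disordered and be evicted when it orders, exposing patches of surface. Nobody has established this mechanism, though it would fit how polyvinyl alcohol (PVA) behaves, with its leftover acetate groups doing the mingling.

By habit I'd take 87–89% hydrolyzed PVA. But at 5 wt%, 80–89% grades let shells burst within seconds of cooling from isotropic to cholesteric, however sound they look while hot. Longer chains don't help. My hour of footage would be over almost as it began.

I'll put 5 wt% of 99+% hydrolyzed PVA, 85–124 kg/mol, in both phases, dissolved at 90–95 °C. A 98% grade also preserves shells, but allows a few focal conic domains near clearing, whereas 99+% keeps the molecules tangential all the way up. Before making a full batch, I'll cycle one capillary, approaching clearing at 0.3 K/min, starting the camera before cooling, and counting shells at both ends.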